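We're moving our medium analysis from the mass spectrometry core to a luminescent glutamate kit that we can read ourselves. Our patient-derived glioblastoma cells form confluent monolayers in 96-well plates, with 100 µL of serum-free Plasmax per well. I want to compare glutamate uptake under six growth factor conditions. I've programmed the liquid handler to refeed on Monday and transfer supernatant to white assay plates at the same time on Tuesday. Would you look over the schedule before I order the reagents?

Move most of the transfers to Monday. Each well contains only about 10 nmol of glutamate, at roughly 100 µM, and cells like yours can clear that concentration within about 3 hours. By Tuesday they may have gone 21 hours with almost none. Whichever detector you use, all six conditions would then appear to consume exactly what you dispensed.

Run one pilot plate first, because labs differ on whether clearance is this fast, and timing depends on medium per cell. Have the robot sample separate wells at 0, 0.5, 1, 2, 3, 6 and 24 hours, including cell-free controls. Dilute into the kit's linear range and convert luminescence to concentration with standards.

Fit the control-corrected early decline. Uptake in nmol/h/mg is the drop in µM/h multiplied by 0.1 mL and divided by the well's protein in mg. You want several readings well above background and a slope that survives losing the last one. If you lack those, schedule earlier transfers or raise the volume. Then compare all six conditions inside that window.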